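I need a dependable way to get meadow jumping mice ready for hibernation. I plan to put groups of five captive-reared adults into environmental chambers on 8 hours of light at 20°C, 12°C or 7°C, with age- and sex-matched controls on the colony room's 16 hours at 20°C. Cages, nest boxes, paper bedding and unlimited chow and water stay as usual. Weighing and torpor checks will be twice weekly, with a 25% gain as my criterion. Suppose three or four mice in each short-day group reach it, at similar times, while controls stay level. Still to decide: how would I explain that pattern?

I notice that the controls differ from the treated mice in location as well as day length. A chamber has its own fan noise, airflow, humidity and level of disturbance, and those effects don't cancel against a colony room. Could they explain the gain? They would have to add a quarter to the body mass of most adults, on a similar schedule at three temperatures, with familiar cages and the same unlimited food. I could believe a small shift from altered activity or stress, but that much fattening is unlikely. Short days, by contrast, are an established cue for prehibernation fattening in this species. A long-day chamber group would close the formal gap, but I wouldn't expect it to change the explanation.

I also wonder whether weight gain is equally easy to detect at each temperature. Cold mice spend more energy keeping warm and may enter torpor and stop eating before reaching 25%, while nests soften the temperature differences. This could conceal a modest effect of cold or misclassify an individual, so I would read the weight curves alongside the torpor records. It can't explain away the gain at 20°C, where the temperature matches the controls.

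I would explain the pattern as fattening triggered by short photoperiod, with no need for cold. The key comparison is eight versus sixteen hours of light at 20°C, and cooling to 12°C or 7°C adds no obvious benefit. With five mice per group, I wouldn't claim that temperature has no effect, and the one or two nonresponders are plausibly just slower or less sensitive individuals. For routine preparation, I would use eight hours of light at 20°C, allow for roughly 60–80% responding, and move animals to the cold once their weight has risen and levelled off. I would confirm hibernation separately, since twice-weekly checks can miss torpor bouts.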